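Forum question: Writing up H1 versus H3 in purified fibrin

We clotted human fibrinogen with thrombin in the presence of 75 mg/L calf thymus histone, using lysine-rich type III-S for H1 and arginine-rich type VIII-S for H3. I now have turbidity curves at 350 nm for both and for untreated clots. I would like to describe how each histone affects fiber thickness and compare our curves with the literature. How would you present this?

Best answer: Present the VIII-S arm as "mixed core histones, 75 mg/L", give its lot number, and remove H3 from the conclusions. Type III-S should indeed be mostly H1 variants. Type VIII-S, however, is likely to be dominated by H4 and H2 variants, with too little H3 even to justify "H3-enriched". H4 is also rich in arginine, and core histones tend to stay together during fractionation.

Before submitting, work through the following.

1. Decide whether the paper needs a claim about H3. If so, add an arm with recombinant or individually purified H3.
2. Determine what your lot contains by LC-MS/MS of a tryptic digest. Combine variants within each family and count shared peptides only once. A weak H3 signal is expected and is no reason to reject the digest. That expectation has just one laboratory behind it, so let your own lot have the last word.
3. Run a 15% SDS-PAGE gel or a quantitative immunoblot beside purified standards. This guards against underestimating H3, whose tryptic peptides are often very short.
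4. Quote individual molarities only once you have mass fractions. Multiply each fraction by 75, then divide by 15.3 for H3, 11.3 for H4 or about 14 for H2A or H2B to obtain µM.
5. Describe each turbidity curve relative to your untreated clots, and obtain electron micrographs before translating higher turbidity into thicker fibers.

Matching a published curve will not authenticate your reagent. Type VIII-S can make fibers thicker or thinner, and its rise in turbidity can be similar to that with the H1 fraction or much smaller. The reason is untested, so only your own controls show what this lot does in your assay.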